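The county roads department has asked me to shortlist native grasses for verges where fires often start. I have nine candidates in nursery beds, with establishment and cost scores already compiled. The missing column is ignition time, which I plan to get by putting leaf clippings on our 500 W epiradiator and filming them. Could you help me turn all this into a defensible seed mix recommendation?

Your shortlist depends on that column separating the candidates. On the disc itself, all nine may light instantly, so you could end up buying seed on the strength of timing noise.

Begin by reducing the heat. Rest 0.2 g of 2-cm clippings on 2-mm wire mesh held about 1 cm up, where the unloaded mesh measures 370–400 °C in a 0.1 m/s vertical airflow. Delays should lengthen to around 1–4 s. The recipe is not widely validated, so confirm that your driest, finest grass shows a clear pause and your wettest, coarsest one flames. Adjust the height if needed, then leave it alone and count video frames from placement to flame.

Sample during the fire season, and test each plant both fresh and after at least 48 hours at 70 °C. A candidate that is slow only when moist may lose its advantage once the verge dries.

Group candidates whose delays cannot be distinguished, and use cost and establishment to choose within groups. Burn whole plants of the finalists before recommending them, because leaf ignition does not tell you how long or fast a tussock burns.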